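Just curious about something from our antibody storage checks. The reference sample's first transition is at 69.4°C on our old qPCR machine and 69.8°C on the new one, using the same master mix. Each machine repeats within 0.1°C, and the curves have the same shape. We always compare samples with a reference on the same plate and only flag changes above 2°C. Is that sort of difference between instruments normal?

Yes, a 0.4°C difference between qPCR machines is entirely normal. Blocks are calibrated slightly differently, and small differences in ramp timing or Tm calculation can also contribute a few tenths of a degree. Matching curve shapes and 0.1°C repeatability are what you'd expect from a simple instrument offset.

Because you compare each sample with a reference on the same plate, the offset cancels, and your 2°C threshold can stay as it is. Just note the changeover date and use 69.8°C as the expected reference value on the new machine, so nobody later mistakes the step for a change in the antibody.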